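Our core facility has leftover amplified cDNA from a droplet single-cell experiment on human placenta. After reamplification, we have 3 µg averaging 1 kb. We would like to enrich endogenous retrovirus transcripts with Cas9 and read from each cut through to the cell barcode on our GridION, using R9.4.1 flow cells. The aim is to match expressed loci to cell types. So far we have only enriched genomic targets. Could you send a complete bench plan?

Your genomic workflow needs two additions, and the essential one is sealing the cDNA's 3′ ends before cutting.

Ends in picomoles come to roughly 3 × micrograms ÷ mean kilobases, so 2 µg of your material has 6 pmol, thirty times as much as 30 kb DNA would. Removing phosphates leaves all those hydroxyls available. They seem to ligate to the adapter's phosphorylated strand only, so the adapter survives washing but delivers no insert. More than half your pores could be occupied this way, with fewer than a tenth sequencing.

1. Seal 2 µg of cDNA using 20 U terminal transferase in 50 µL of its buffer, containing 0.1 mM ddGTP and 0.25 mM CoCl₂. Hold at 37 °C for two hours.
2. Stop the reaction at 75 °C for 20 minutes and recover the DNA with beads.
3. Apply heat-labile phosphatase for 30 minutes at 37 °C, then heat to 80 °C for five minutes.
4. Add 10 pmol of Cas9-guide complex and cut for 15 minutes at 37 °C.
5. Treat with thermolabile protease at 56 °C for 10 minutes and inactivate at 70 °C for 15, or as your enzyme requires. This second addition uncovers the end Cas9 shields and should give around four times the data. Without it, reads mostly come from the PAM side, which may lack your barcode.
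6. Add dA tails and ligate the adapters.
7. Finish with 0.4× beads, washing with Short Fragment Buffer.

Experience is limited to abundant human repeats on R9.4.1, and rare targets may yield far less. Check pore states for 30 minutes after loading. Substantial adapter suggests poor sealing, whereas mostly empty pores suggest insufficient adapted target. Compare preps by reads per available pore per minute, and verify that reads leave each cut in both directions. Because chimeras could misassign barcodes, also spike in foreign DNA bearing a guide site and count the fraction of its reads fused to placental cDNA.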